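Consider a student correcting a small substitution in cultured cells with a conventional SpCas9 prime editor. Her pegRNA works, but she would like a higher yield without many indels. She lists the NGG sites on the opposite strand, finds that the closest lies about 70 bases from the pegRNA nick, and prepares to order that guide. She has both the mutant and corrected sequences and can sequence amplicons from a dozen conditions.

Question 1. What has her search missed, and why does it matter?

Answer. It has missed NAG sites overlapping the correction. SpCas9 recognizes NAG weakly, yet that can provide a helpful nick. Her distant guide can nick unedited DNA at the same time as the pegRNA, encouraging indels. An edit-specific (PE3b) guide mostly acts afterward.

Question 2. How should she find and rank alternatives?

Answer. She should examine the corrected sequence, on the strand opposite the pegRNA protospacer, for 20 bases followed by NGG or NAG. A site qualifies if correction creates its PAM or changes its protospacer, regardless of nick spacing. New PAMs and changes within about ten bases of the PAM rank highest, with NGG preferred at equal selectivity. Her original guide becomes the backup.

Question 3. If an NAG guide gives almost no indels, is she finished?

Answer. No. The approach has limited support, and the guide might simply be inactive. Replicates with untreated and pegRNA-only controls must show that it adds correction. Among guides that do so within her indel ceiling, she picks the best correction-to-indel ratio. If none does, she leaves out the second nick.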